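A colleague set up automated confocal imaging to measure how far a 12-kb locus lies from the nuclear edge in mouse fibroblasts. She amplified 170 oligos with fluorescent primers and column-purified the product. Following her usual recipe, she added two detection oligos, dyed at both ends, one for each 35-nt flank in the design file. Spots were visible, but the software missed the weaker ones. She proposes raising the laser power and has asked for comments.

The labelling deserves attention first, as more laser power also increases bleaching. Her recipe would suit a single-stranded probe with one flank pair. A design file shows only one strand, however, and PCR supplies the opposite strand too. That strand binds the locus while its flanks go undetected.

She should add the reverse complements of both detection oligos, making a set of four. All should be 33-mers that stop 2 nt short of the genomic segment and bear the primer fluorophore at either end. This lifts the average ceiling from three dyes per strand to five. The real gain may be smaller, but pairing among the four is no reason to omit any.

She can keep her double-stranded product and use a single hybridization. About 1 µL goes with 1 µL of the 10 µM four-oligo mixture into a final 18–20 µL of hybridization buffer. Everything is denatured together and incubated on denatured cells overnight at 37°C.

Direct support is narrow and comes from mitotic plant chromosomes. She should image nuclei with zero, two and four detection oligos at constant laser power and gain, then titrate against background.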